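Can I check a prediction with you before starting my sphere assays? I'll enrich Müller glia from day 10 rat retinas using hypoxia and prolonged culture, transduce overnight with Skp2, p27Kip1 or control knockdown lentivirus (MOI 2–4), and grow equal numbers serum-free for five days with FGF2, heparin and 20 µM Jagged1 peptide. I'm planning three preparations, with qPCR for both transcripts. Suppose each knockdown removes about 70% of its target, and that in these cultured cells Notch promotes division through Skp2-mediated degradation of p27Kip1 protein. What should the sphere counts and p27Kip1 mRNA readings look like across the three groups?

The sphere assay was developed for neural stem and progenitor cells, and relies on cells surviving in suspension and dividing in response to growth factors. Mature Müller glia in the retina are largely quiescent, but cultured glia from young rats can re-enter the cycle and form spheres with FGF2. Counts also assume that spheres arise mainly through division. Aggregation may add background, but equal plating density and a fixed size threshold should keep it from obscuring the direction of the effects.

Hypoxia and prolonged culture could make these glia more responsive than those in intact tissue. That limits extrapolation to the retina, but all three groups share the enrichment, and the proposed mechanism is specified for the cultured cells themselves. It therefore does not alter the prediction.

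Jagged1 might also drive p27Kip1 protein so low that knockdown adds little. This would require the remaining protein to exert almost no restraint, which is unlikely in glia that normally express it strongly, although the gain could be modest.

The two readouts sit at different levels of the pathway. Skp2 promotes ubiquitination and destruction of p27Kip1 protein, so depleting it should stabilise that protein and slow division without directly affecting its transcript. Knocking down p27Kip1 removes the transcript and thereby releases the brake.

Sphere counts should therefore be highest with p27Kip1 knockdown, intermediate with control virus and lowest with Skp2 knockdown, where spheres should also tend to be smaller. The fold changes cannot be derived from the 70% knockdown figure. Relative to control, p27Kip1 mRNA should be about 0.3 after its own knockdown and about 1.0 after Skp2 knockdown, allowing for small indirect shifts. Skp2 mRNA should be about 0.3 in its own knockdown group. Unchanged p27Kip1 mRNA alongside fewer spheres is just what the mechanism predicts, and an immunoblot would be needed to show the accumulated protein.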